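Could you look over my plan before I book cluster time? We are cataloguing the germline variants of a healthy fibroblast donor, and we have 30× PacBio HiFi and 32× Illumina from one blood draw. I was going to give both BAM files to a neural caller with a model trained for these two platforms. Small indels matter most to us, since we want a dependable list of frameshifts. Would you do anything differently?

I would go ahead. Pooling platforms backfires when shallow, error-prone long reads, such as 10× R9.4.1 Nanopore, are added to sufficient Illumina data. Their inconsistent repeat lengths can multiply the error two- or threefold despite suitable training. Your long reads are HiFi at 30×, which is both accurate and deep, so that cause is missing. Adding Illumina to them tends to improve indels.

Check that both BAMs use the same reference, run the two-platform model, and annotate frameshifts from its output.

Groups have had mixed results with hybrid callers, so include the ordinary accuracy check. Choose a reference sample with known variants that the model never trained on, and match its coverage to yours. Produce HiFi, Illumina and hybrid calls, then score indels separately from SNPs, including within homopolymers, tandem repeats and duplications. Divide the hybrid's 1 − F1 by that of the better single platform. An indel value under one confirms your plan, and that is what I would expect.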